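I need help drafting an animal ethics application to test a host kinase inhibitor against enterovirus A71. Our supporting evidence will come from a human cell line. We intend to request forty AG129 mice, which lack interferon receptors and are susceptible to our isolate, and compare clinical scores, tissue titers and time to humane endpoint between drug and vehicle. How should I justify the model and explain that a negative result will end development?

Susceptibility is only half of the justification. You also need to show that AG129 cells can respond to the inhibitor, or forty animals could yield a negative result that settles little. Trifluoperazine, another host-directed drug, inhibits dengue in wild-type macrophages but loses that activity in AG129 macrophages, possibly through a requirement for interferon signaling. The same could happen with your inhibitor, whatever its mechanism in the cell line.

Write the application in two stages. In the first, request a few AG129 and wild-type bone marrow donors. Treat infected macrophages from each with inhibitor or vehicle, and measure viral RNA and infectious titer against each strain's own control. Confirm viability and viral growth. If your isolate does not replicate in macrophages, use a permissive primary cell type from both strains.

State that activity in AG129 cells will trigger the second stage, where failure at adequate exposure will count against development. If only wild-type cells respond, commit to recording efficacy as unresolved and testing interferon-competent primary human cells. Request the forty mice conditionally on the first stage.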